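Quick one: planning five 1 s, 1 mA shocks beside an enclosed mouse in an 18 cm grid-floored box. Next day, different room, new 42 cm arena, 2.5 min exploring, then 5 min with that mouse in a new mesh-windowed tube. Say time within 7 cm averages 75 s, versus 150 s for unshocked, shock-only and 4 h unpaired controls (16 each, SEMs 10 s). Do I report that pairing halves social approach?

The first concern is that five 1 mA shocks could leave mice generally fearful, so that they freeze instead of exploring. However, the shock-only and unpaired groups receive the same 5 s of shock and still match the unshocked mice at 150 s. General sensitization therefore contributes little, and the new room, arena and tube remove most conditioned apparatus cues. The unpaired group also shows that familiarity with the target does not explain the drop.

A second concern is whether the measure runs out of range. Assuming a tube roughly 8 to 10 cm across, the 7 cm zone covers at most about 330 to 370 cm² of some 1,700 cm² of free floor. Indifferent wandering would give roughly 60 s out of 300 s, depending on tube placement and wall preference. Controls are well above that and far below the ceiling, while paired mice are near it. The reduction is measurable, but 75 s could reflect lost attraction as readily as active avoidance. The 75 s difference is about five times its standard error of roughly 14 s.

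Yes, the result supports reporting that pairing halved social approach, defined as time within 7 cm of the shock-paired mouse, from 150 s to 75 s in a new setting the next day. The wording should specify that mouse, since extending the claim to other mice would require an unfamiliar target.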